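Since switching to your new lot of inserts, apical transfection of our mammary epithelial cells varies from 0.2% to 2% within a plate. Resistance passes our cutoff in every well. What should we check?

Check where the positive cells sit in your high and low wells. My best bet is that the new lot leaves small, variable areas of poorly attached or immature epithelium, especially at the rim. Those cells transfect far more readily than polarised ones, and they can account for 2% of the culture while resistance still passes. The low wells may therefore be the truer measure of apical delivery.

Tile whole membranes for reporter, nuclei and ZO-1. A ring of positives, or clusters beside thin patches, points to coverage or attachment. Try fresh coating, prewetting the membranes, mixing the suspension between wells and leaving the plate level for 20 minutes after seeding. Allow a few extra days for resistance to plateau. Streaks instead suggest damage from tips or electrodes.

Next, take confocal stacks through the positives and use side views to count any above the ZO-1 belt separately. Uneven attachment can leave clumps or single cells on top of a sealed monolayer, and these may also be easy targets. Cells can also be expelled after transfection, so check whether undosed inserts carry as many. If they do, straining the suspension and rinsing off unattached cells the day after seeding should help. Confirm that membrane material, pore size, pore density and surface treatment match the old inserts, and look underneath too if the pores are 3 µm or larger, since cells can migrate through.

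If positives are evenly scattered within a sound monolayer, look at dosing. Residual wash liquid dilutes a small dose, and complexes change while standing, so plot efficiency against dosing order and plate position. Plot it against actual resistance too, using blanks from the new lot.

The deciding experiment is old and new lots interleaved on one plate, about six inserts each, with one cell suspension and one transfection mix. If only the new lot scatters, send the supplier the lot number and images and request a replacement. If both do, look to cell passage, coating and handling. With no old inserts left, compare against a third lot. Meanwhile, scoring a fixed central area may rescue your comparisons if the problem is confined to the rim.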